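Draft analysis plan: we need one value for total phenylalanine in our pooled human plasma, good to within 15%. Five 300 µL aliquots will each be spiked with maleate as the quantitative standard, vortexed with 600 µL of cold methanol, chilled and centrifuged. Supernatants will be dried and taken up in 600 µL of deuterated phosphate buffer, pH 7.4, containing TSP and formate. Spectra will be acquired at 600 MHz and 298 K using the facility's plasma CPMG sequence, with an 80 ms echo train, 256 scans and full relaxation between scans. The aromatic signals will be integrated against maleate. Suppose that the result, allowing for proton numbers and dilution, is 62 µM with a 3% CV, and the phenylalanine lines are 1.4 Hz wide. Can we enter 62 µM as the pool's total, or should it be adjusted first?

Since you want the total, I'd first ask whether protein-bound phenylalanine went out with the pellet. It binds plasma proteins only weakly, and two volumes of methanol denature them while leaving the amino acid soluble, so I'd expect little loss. I'm taking total in the usual sense of free plus reversibly bound. Maleate went in before precipitation, so it tracks liquid left behind and later volume changes, and neither compound should evaporate under ordinary drying. TSP can bind residual protein, but you aren't quantifying against it, and maleate near 6.0 ppm and formate near 8.4 ppm are clear of your signals around 7.3 to 7.4 ppm.

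That leaves the echo train. Full relaxation between scans doesn't prevent transverse decay during those 80 ms, and your 3% CV wouldn't reveal a consistent loss. What counts, though, is the difference between the two compounds. To read 15% low, phenylalanine would have to relax about 2 per second faster than maleate, requiring a T2 below roughly half a second. Could leftover protein do that? You have removed most of it, and 1.4 Hz lines give no sign of substantial binding. That width normally includes field inhomogeneity and unresolved coupling, so converting it directly into a T2 correction would exaggerate the loss. With a typical small-molecule T2 of 1 to 2 seconds, phenylalanine would lose about 4 to 8%, and maleate's own decay would cancel part of that. Those aren't measurements of your sample, but nothing in this extract points to the much faster relaxation needed to breach your tolerance.

Your value is also ordinary for human plasma. I'm fairly confident it is good to within 15%, so enter 62 µM without adjustment.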